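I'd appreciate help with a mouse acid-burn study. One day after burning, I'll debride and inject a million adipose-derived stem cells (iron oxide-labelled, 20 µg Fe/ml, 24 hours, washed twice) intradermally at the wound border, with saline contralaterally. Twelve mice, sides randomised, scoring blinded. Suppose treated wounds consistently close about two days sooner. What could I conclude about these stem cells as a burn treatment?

Each mouse supplies its own comparison, and both wounds receive debridement and an injection, so a consistent difference points to the cell preparation.

One concern is that iron loading alters the cells' activity. However, 20 µg Fe/ml for 24 hours is a modest exposure that mesenchymal cells generally tolerate well. Any impairment would tend to shrink the benefit, so it would not explain faster closure. Nor are the roughly microgram quantities of mostly intracellular iron left after washing likely to accelerate healing by two days themselves.

Cells or their secreted factors might also reach the opposite wound. Exposure there should be much lower than at the injection site, and any benefit would again narrow the difference.

The reasonable conclusion is that local injection of these labelled adipose-derived stem cells, one day after injury, speeds closure of debrided acid burns in mice by about two days compared with saline. Unlabelled cells would probably behave similarly. This supports further development as a burn treatment, although closure time alone does not establish better scar quality, lasting engraftment or efficacy in human burns, which depend less on contraction to close.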